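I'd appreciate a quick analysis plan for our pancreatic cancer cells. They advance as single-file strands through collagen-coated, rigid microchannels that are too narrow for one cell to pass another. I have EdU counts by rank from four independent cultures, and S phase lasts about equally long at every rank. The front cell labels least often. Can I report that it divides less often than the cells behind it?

Yes, that is a reasonable inference. EdU misplaces divisions when cells copy their DNA as followers and then swap into the lead during G2. Evidence for that is mixed across labs, so check for it if you move to open gels. Your channels prevent passing, which means the front cell does its own replicating and dividing.

Divide EdU-positive cells by total cells at each rank, and compare leaders with followers using the four cultures as replicates. Report the difference with a confidence interval, as an EdU-based estimate of lower proliferation at the front.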